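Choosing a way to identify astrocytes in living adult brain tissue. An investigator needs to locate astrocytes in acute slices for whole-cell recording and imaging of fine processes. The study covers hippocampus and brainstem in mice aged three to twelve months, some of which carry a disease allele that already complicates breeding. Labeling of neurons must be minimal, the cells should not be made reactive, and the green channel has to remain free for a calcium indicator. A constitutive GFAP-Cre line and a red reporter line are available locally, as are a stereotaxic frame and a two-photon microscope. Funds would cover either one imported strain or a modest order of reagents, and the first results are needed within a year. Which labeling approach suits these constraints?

The best fit is an AAV expressing tdTomato from the astrocytic GfaABC1D promoter. It needs no breeding, works in both regions, fills fine processes and leaves green free.

1. Buy ready-made AAV5 and inject roughly 200 to 300 nL at 50 to 100 nL per minute through a fine glass pipette. Pilot two dilutions around 10^12 genome copies per mL, since high doses promote reactivity and neuronal expression.
2. Wait about three weeks, keeping that interval constant across ages, and record away from the track.
3. Check specificity with Sox9 and NeuN in each region, and compare GFAP and Iba1 with uninjected tissue, including in disease carriers.
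4. Image at about 920 to 1000 nm, and confirm identity by low input resistance, a resting potential near -80 mV and no spikes.

If injection causes unacceptable gliosis, deliver the construct intravenously in PHP.eB, provided the background is permissive, as C57BL/6 is. Importing Aldh1l1-CreERT2 for the red reporter is better when uniform labeling justifies tamoxifen and two extra alleles.

Constitutive GFAP-Cre is unsuitable because it recombines in progenitors and labels many neurons. Sulforhodamine 101 (1 µM for 20 minutes at 34 °C) is handy for hippocampal practice recordings, but labels brainstem astrocytes poorly and can alter excitability.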